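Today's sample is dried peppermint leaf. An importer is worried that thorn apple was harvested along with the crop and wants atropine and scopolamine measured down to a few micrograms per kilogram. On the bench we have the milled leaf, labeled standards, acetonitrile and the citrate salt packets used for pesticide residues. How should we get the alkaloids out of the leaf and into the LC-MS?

Leave out the customary soak. Shake 2.5 g of dry leaf, with labeled standards, in 20 mL of acetonitrile for 30 minutes, and then add the salts. At citrate pH, around 5, both alkaloids are over 99% protonated, so added water probably holds them in the layer you discard, markedly shrinking your peaks. The evidence is limited and comes from spiked tea, so spike your peppermint, extract it both ways with equal acetonitrile volumes, and compare raw areas. Internal standard correction would hide the loss. Hydrate only if that comparison favors it.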